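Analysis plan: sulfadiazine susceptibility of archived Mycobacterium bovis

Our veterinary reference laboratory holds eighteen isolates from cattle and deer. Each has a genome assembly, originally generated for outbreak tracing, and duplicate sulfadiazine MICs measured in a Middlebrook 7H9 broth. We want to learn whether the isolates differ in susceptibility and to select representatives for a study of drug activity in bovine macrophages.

The natural first analysis is to rank the existing MICs and pick isolates from each end. That ranking could miss the isolates most susceptible inside cells, because 7H9 omits the vitamin B12 that hosts apparently supply. In the closely related M. tuberculosis, B12 represses the methionine synthase MetE. Strains whose alternative enzyme, MetH, is defective then cannot recycle methylfolate, and sulfonamide MICs may drop by one or two orders of magnitude. The trap is inferred in tuberculosis, and we will test whether the pattern extends to M. bovis.

We will first inspect every assembly for metH truncations. M. tuberculosis CDC1551 will serve as the defective control and H37Rv as the intact one, with a complemented control if obtainable.

The central measurement will be each strain's MIC in three media: our usual broth, broth with light-protected cyanocobalamin, and broth with cyanocobalamin and 1 mM L-methionine. Cyanocobalamin will begin at 1 µM and rise until endpoints stabilize. CDC1551 must shift in our broth before we trust a negative result elsewhere.

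Wells will receive about 10,000 washed cells and twofold drug dilutions, initially spanning 0.03–64 µg/mL. We will read viability by MTT after seven days at 37°C, provided a pilot shows that this suits our isolates. Every strain and medium will have drug-free wells. If these fail to grow, the MIC will be recorded as uninterpretable, since B12 itself can deprive defective cells of methionine.

The primary outcome will be MIC without B12 divided by MIC with B12, grouped by metH status. Sensitization retained with methionine will count against simple starvation.

Finally, both genotypes will enter macrophages maintained in ordinary 10% fetal bovine serum, with treated and untreated colony counts at 0 and 72 hours. Any claim about the species as a whole will require activity against MetH-intact isolates.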